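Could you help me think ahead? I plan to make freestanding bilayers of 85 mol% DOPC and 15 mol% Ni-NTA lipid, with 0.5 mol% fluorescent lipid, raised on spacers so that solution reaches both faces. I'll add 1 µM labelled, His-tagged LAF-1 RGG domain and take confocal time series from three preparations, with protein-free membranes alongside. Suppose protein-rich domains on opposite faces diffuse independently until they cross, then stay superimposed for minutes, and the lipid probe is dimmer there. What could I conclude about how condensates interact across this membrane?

Let's follow one RGG molecule. It reaches either face, binds nickel lipid through its His tag, and joins a domain within minutes. It cannot cross an intact bilayer. Individual tags may let go, but neighbours hold it and the bath supplies replacements, so the domain persists while we watch.

Could our molecule's domain have aged into a gel or snagged on a defect by the time it meets its opposite number? That would have to stop each domain just as they crossed, yet both were diffusing freely beforehand. It is unlikely, particularly if the pair keeps moving together away from the rim.

Could they simply be drifting apart slowly? At a rough 0.1 µm² per second, micrometre-sized domains would separate in seconds to tens of seconds. Minutes of superposition is much longer, and we can check that against their own earlier motion.

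So we can conclude that condensates on opposite faces are coupled through the bilayer, with overlap energetically favoured. Overlaps should show about twice the single-domain protein signal above background, unlike same-face fusion. The dimmer probe fits a local lipid change that both domains share, making lipid-mediated coupling the likeliest explanation, although dimming alone does not establish tighter packing.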